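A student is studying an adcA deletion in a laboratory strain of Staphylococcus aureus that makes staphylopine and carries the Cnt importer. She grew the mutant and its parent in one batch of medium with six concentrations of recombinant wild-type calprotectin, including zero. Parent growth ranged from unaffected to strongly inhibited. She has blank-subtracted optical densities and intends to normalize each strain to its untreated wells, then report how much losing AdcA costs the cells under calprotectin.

**1. When can such an assay overstate the need for AdcA?**

It can when a zinc-only calprotectin variant is used. The manganese and iron left free may hinder zinc uptake through staphylopine, increasing reliance on AdcA.

**2. Does that concern apply here?**

No. Her protein is wild type, so the site that captures those metals is intact.

**3. How should she proceed?**

She should continue as intended. For each strain, she divides treated by untreated density to get R, then reports 1 − R(mutant)/R(parent) at every concentration.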